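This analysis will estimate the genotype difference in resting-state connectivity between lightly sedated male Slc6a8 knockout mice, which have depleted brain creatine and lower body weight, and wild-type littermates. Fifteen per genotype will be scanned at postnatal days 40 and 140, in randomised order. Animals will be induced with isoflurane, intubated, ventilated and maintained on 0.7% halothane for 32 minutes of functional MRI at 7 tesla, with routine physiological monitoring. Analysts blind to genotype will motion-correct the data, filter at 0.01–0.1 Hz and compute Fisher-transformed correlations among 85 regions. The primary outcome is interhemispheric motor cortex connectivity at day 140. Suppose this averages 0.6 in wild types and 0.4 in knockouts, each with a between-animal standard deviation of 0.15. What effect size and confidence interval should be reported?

Mouse connectivity protocols under light halothane were established largely in healthy adults. They assume comparable sedation, blood gases and coupling between neural activity and blood flow, so the question is whether smaller, creatine-depleted animals depart from those conditions enough to matter.

A difference in halothane sensitivity is conceivable, since brain energy metabolism can influence anaesthetic response. However, an inhaled agent equilibrates to a partial pressure, so lower body weight does not produce the overdose that a fixed injected amount would. At 0.7%, halothane gives light sedation that preserves bilateral cortical networks. Losing a third of the connectivity would probably require a substantial shift in depth, and nothing given indicates one. Such a shift would also tend to affect the monitored physiology and weaken correlations widely across the 85 regions, so it can be checked in the planned data.

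Smaller animals could also be overventilated, altering carbon dioxide and the vascular signal. Routine adjustment of ventilation to body size should keep this minor. Creatine depletion might affect neurovascular coupling too, but correlations are insensitive to simple amplitude scaling unless the signal-to-noise ratio falls appreciably. These points justify describing the outcome as functional MRI connectivity under sedation, without altering the calculation.

Taking the values as Fisher z, the standard error of the difference is 0.15 × √(2/15), or 0.055. With 28 degrees of freedom, the critical t is 2.048, giving a margin of 0.112. The result to report is a knockout-minus-wild-type difference of −0.20 z units, with a 95% confidence interval of −0.31 to −0.09, t(28) = −3.65 and p ≈ 0.001. The standardised effect is Cohen's d = −1.33, with an approximate 95% interval of −2.1 to −0.5, or Hedges' g = −1.30. This supports lower interhemispheric motor connectivity in knockouts at day 140.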